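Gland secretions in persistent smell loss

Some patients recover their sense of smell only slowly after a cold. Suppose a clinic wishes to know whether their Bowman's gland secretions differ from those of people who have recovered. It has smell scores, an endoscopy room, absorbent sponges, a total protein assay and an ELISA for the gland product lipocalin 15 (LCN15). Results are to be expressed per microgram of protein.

A ratio to total protein is unchanged by added saline, but falls when protein from other sources enters the sample. A watery specimen can therefore serve better than a concentrated one. A sponge seated visibly in the olfactory cleft collects abundant protein, yet holds only about a tenth as much LCN15 per microgram as a small head-down lavage. Probably the sponge touches mainly respiratory lining, while pooled saline reaches the deep olfactory patches.

The patient should kneel with the forehead on the floor and receive 1 mL of saline at 37°C in one nostril. After one minute, the patient stands and the outflow is caught, frozen in liquid nitrogen and stored at −80°C. Divide LCN15 concentration by total protein concentration, and match groups for age.

Support for this approach is narrow and may not extend to patients. Verify it by dividing each ratio by that of respiratory mucus, taken with a sponge left in the nostril for ten minutes. If this enrichment is low, review posture first.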